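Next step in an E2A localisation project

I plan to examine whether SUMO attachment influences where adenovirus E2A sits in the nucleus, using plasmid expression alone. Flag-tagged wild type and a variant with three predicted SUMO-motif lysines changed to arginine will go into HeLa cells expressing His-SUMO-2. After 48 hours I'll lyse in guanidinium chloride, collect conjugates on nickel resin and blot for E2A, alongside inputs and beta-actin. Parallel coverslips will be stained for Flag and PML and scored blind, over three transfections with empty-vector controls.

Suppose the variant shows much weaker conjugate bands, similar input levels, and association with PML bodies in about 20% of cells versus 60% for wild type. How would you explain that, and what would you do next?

Let's start with what the pulldown relies on. It works for proteins that dissolve in guanidinium and reach the nickel only through attached His-SUMO. E2A binds zinc and DNA and associates with itself, so we might worry about it sticking or being carried along. But guanidinium destroys those folded interactions and stops SUMO proteases. Any residual unmodified E2A would run at its usual size, below the conjugates. With similar inputs, a much weaker shifted ladder means less SUMO attachment.

Then we ask whether swapping lysine for arginine is as quiet here as we usually assume. E2A needs basic residues for nuclear import and DNA binding, and arginine keeps that charge. To explain a drop from 60% to 20%, an import or folding defect would probably have to be large enough for us to see cytoplasmic staining, aggregates or lower protein levels. Loss of another lysine modification remains possible, but it is less economical than the SUMO loss we have measured.

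We also rely on E2A behaving sensibly outside infection. There are no viral replication centres here, and extra SUMO-2 may favour PML association. Both constructs share that background, though, so it limits how far we generalise the percentages without explaining their difference.

So our best explanation is that SUMO attachment at one or more of these lysines promotes E2A recruitment to, or retention at, PML bodies, plausibly through SUMO-interacting motifs in their resident proteins. The remaining 20% could reflect other sites, SUMO-independent contacts or chance overlap. Next, still using plasmids, we would mutate the motifs' acidic residues while keeping the lysines, and fuse non-cleavable SUMO-2 to the arginine variant, with a SUMO-fused unrelated nuclear protein for comparison. We expect the motif mutant to lose both conjugation and association, and the fusion to restore association at least partly.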